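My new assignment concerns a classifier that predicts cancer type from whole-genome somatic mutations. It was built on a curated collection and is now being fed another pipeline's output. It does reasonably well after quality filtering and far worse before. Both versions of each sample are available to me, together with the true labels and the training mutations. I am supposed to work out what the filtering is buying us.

Would removing just one of 96 substitution classes achieve anything? My instinct says very little, but that only follows if errors are spread evenly. Pipelines can repeat the same mistake in the same context in every sample. Most of the filters' benefit, even something like four-fifths, might come from catching that mistake.

So I need a candidate and a test. For the candidate, I'll line up failed, passing and training spectra by cancer type, find excesses common to unrelated types, and inspect those sites for repeats. For the test, I'll strip out only a candidate's failed calls and run the same model, averaging runs if it subsamples. The improvement, divided by the improvement from full filtering, gives its share.

I also need to exclude the effect of simply having fewer bad calls. On untouched samples, I'll compare against stripping an equal number from other classes.

Support for this pattern is limited, so if nothing dominates I'll remove classes cumulatively. Routine predictions keep the whole filter set regardless.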